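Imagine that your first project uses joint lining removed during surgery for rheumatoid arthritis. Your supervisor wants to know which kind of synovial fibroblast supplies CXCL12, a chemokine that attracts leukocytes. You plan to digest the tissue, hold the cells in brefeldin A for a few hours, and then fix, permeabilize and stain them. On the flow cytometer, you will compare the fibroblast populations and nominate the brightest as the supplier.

Before you nominate anything, think about what the antibody can reach. We call this an intracellular stain, but opening a cell leaves its exterior just as available. Brefeldin A doesn't wash that exterior clean. Nor will an isotype control help, since it tells you nothing about where the antigen is.

We know this matters in digested B16-F10 mouse melanoma. There, two fibroblast subsets stain strongly for CXCL12. The CD34-high subset is enriched for the transcript, while the CD34-low αSMA-low subset has most of its signal on the surface. Whether human synovium behaves similarly is an open question, so your starting point is a pair of stains that checks.

First, divide each patient's digest after the incubation. Second, stain one portion for CXCL12 while it is cold and intact, using a viability dye to exclude leaky cells. Third, fix and permeabilize the other portion and stain it with the very same antibody. Fourth, prepare a background control for each treatment, and compare the two stains within each fibroblast population. That comparison is the heart of the experiment, because it shows whether a population is bright before you have even opened it.

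Fifth, ask about production by a different route. Sort the populations and run CXCL12 qPCR next to a known producer, or use single-cell RNA sequencing. Remember that a cell can be coated in something it made itself, so abundant transcript keeps it on your shortlist.

Now you can decide what to tell your supervisor. If the intact cells sit near background in every population, use the permeabilized stain as you first intended. If one population's signal is mostly outside, say that it bears surface-associated CXCL12, and hold back the word "supplier" until you have independent evidence for it.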